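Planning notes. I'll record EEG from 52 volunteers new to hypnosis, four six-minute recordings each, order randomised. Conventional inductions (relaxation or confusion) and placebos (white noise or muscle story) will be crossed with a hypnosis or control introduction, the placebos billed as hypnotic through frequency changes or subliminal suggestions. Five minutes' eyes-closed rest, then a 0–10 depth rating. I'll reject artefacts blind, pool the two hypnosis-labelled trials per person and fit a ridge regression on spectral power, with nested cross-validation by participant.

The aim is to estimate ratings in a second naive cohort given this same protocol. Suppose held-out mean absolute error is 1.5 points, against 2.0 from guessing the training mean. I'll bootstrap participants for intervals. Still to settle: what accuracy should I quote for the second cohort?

I'll quote a mean absolute error of about 1.5 points, with its participant-bootstrap interval, alongside the 2.0 baseline. That is roughly 25% less error than guessing the mean.

Could 1.5 be optimistic? It would be if people appeared in both training and test sets, or if I picked the best of many pipelines by test score. Here the folds separate participants, there is one planned model, and its penalty is tuned in the inner loop. The second cohort is also naive and gets the same protocol, so the held-out participants are fair stand-ins. I'll refit on all 52, freeze the model and apply it to the new cohort's hypnosis-labelled trials, pooled identically.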